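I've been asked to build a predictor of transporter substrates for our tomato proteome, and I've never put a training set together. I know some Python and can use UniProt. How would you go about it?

I'd train on experimentally characterised transporters from all plants and predict broad substrate classes, since tomato alone has too few examples. Start with six to ten classes, such as sugars, amino acids and peptides, organic acids, metals, other cations, inorganic anions and hormones. Aim for at least 30 to 50 proteins each, merging classes or adding yeast and animal proteins where you fall short.

In UniProt, search for reviewed:true AND taxonomy_id:33090 AND keyword:KW-0813. Download sequences, Pfam domains, GO terms and Rhea reactions, then remove fragments and proteins that don't move solutes across membranes. Take labels from experimentally supported reactions (ECO:0000269) or GO annotations (IDA or IMP, filtered in QuickGO), because reviewed entries also contain inferred functions. TCDB is a good supplement, and ChEBI helps group substrates. Keep one row per protein with its evidence source and download date, allow multiple labels, and remember that an unlisted substrate may simply be untested.

When a class includes a GO term's descendants, read their definitions, because evidence filters can't catch a wrong link between terms. The 2025-03-16 release puts glutamate-gated ion channels (GO:0004970) under amino acid transporters (GO:0015171), although glutamate only opens them and what passes through is inorganic ions. If your release does too, drop that branch from the class and match direct annotations to the remaining terms. Then scan each class for unexpected Pfam families.

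Before training, cluster the sequences with MMseqs2 at about 30 to 40% identity and 80% coverage. Keep each cluster together in five-fold cross-validation, using GroupKFold in scikit-learn, or close relatives will inflate your scores.

Use the best BLAST hit as your baseline, then try class-weighted logistic regression, one model per class, on per-protein ProtT5 or ESM-2 embeddings. UniProt offers precomputed ProtT5 embeddings for reviewed entries, which saves needing a GPU. Compare precision and recall for each class. If BLAST does as well, use it, and if you need exact substrates within one family, a phylogeny with characterised members is usually more useful.

For tomato, take one protein per gene and shortlist transporters using Pfam domains and DeepTMHMM, since your model won't have learned to reject other proteins. Leave low-scoring predictions unassigned, and be cautious with families such as NPF and ABC, where close relatives carry different substrates. I'd get sugars versus other transporters working first, checking 20 labels by hand, before scaling up.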